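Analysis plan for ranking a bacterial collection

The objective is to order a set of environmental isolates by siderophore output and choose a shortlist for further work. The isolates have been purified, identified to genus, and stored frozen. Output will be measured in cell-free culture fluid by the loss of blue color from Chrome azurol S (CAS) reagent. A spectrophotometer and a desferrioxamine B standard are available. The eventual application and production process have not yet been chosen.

The primary outcome will be each isolate's best titer across growth conditions. A single shared medium seems fair, but carbon preferences differ so much that a leading producer can appear negative on either glucose or succinate. No isolate will be ranked or excluded on one substrate.

Cultures. Rich-medium precultures will be washed three times with saline and transferred to M9-type medium lacking added iron. Every isolate will receive separate, simultaneous glucose (20 mM) and succinate cultures. Resources permitting, a third will contain benzoate (5 mM). All will be sampled on days 3, 5, and 9, since titers may rise late or decline.

Phosphate. Reducing phosphate limits assay interference but can leave some strains with roughly a third of their yield. How widely this applies is uncertain, and weaker buffering may contribute. We will therefore measure titer, biomass, and final pH for several isolates at full strength (about 70 mM) and at one-tenth, adopting full strength if it is more productive.

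Measurement. Full-phosphate supernatants and their blanks will be diluted fivefold with water, or more as linearity requires. Standards will be prepared in medium diluted to match. We will verify that diluted medium and water give similar readings with CAS reagent. Weak producers made undetectable by dilution will be grown in low phosphate. After reagent is added, absorbance at 630 nm will be recorded when steady.

Calculation. The response, (blank − sample)/blank, will be converted to desferrioxamine equivalents on the standard curve and multiplied by the dilution factor. Isolates will be ordered by their maxima. Similar values will share a rank because the assay is semiquantitative.

Exclusion and follow-up. All isolates will also be plated on CAS agar. A halo without a liquid signal, or poor liquid growth, will require testing in another medium before exclusion. Shortlisted isolates will be tried with 0.2–1% iron-free casamino acids, which may improve output.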